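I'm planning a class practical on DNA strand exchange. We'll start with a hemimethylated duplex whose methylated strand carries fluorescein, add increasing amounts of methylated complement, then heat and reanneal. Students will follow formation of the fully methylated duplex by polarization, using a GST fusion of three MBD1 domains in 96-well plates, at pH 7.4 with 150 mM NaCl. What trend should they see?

Your readout relies on a many-handed binder noticing a small change in an otherwise unchanged molecule. With enough hands, a binder can hang on without its favourite handhold, probably because general electrostatic attraction becomes strong enough by itself.

The labelled duplex has the same length and charge before and after exchange, so the fusion may bind it equally well in either state. Students could see high polarization from the first well onward, with none of the expected rise, and decide that the strands never exchanged.

The catch is that tandem MBD1 can be practically unselective for methylation at 150 mM NaCl. Try a final 400 mM NaCl with 1.5 µM reader and 10–20 nM probe, adding the protein after cooling and reading 10–15 minutes later. Polarization should then climb with the fully methylated fraction.

Other people's results vary, so rehearse before the class. Prepare both pure duplexes and titrate reader to several micromolar at a few salt levels from 150 to at least 400 mM. Put conditions in the handout only after they separate those duplexes clearly and give a straight line with known mixtures.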